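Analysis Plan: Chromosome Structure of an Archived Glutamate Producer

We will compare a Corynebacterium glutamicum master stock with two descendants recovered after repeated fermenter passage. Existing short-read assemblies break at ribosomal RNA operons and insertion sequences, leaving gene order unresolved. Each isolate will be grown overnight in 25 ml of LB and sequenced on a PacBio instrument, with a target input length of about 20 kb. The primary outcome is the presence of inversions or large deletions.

Lysis will use Zymolyase with mixed detergents, because physical disruption risks 2–8 kb fragments and detergents alone are unlikely to free the DNA. Although this organism lacks the yeast glucan that Zymolyase targets, the preparation's protease may weaken its envelope.

Each pellet (4,000 × g, 5 minutes) will receive 30 units of Zymolyase 100T in 2 ml of buffer comprising 5 mM DTT, 2 mM EDTA, 250 mM NaCl, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. A 30-minute incubation at 50°C will precede 3 hours at 37°C. DNA will be recovered by gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

Because performance across strains and the mechanism are unconfirmed, we will first process the master stock with and without enzyme. Samples will advance when pulsed-field sizing shows approximately 20 kb and fluorometric yield meets the provider's minimum.

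Read lengths will be assessed separately, since they may fall well below input length. Rearrangements will be called from aligned assemblies only where reads span the junctions.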